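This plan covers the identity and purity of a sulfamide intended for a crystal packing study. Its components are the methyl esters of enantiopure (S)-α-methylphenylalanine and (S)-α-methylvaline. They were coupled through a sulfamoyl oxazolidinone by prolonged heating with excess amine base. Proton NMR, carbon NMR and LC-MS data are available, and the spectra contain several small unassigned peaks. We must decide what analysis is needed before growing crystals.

Use routine purity checks and retain the existing synthesis. Extended heating with base threatens an amino ester's configuration when its stereocentre carries an acidic hydrogen. Both centres here carry a methyl group in that position, so they cannot invert by deprotonation.

We will assign the main NMR signals and confirm the mass. Small peaks will be checked against residual reagents, solvents, oxazolidinone and symmetrical sulfamides, then quantified by proton integration. After ordinary chromatography and a clean repeat spectrum, the material will go forward to crystallization without a separate diastereomer reference.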